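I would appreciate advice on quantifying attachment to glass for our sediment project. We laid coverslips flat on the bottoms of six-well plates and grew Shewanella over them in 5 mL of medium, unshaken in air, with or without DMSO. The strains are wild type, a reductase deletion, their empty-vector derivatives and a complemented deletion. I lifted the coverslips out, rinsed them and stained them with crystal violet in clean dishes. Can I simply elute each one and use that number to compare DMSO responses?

Yes, elute each coverslip whole. The concern with static assays arises when dye is extracted from the growth well itself. That pools the bottom film with the band at the waterline, which an empty vector can make heavy enough to mask a doubling. Your coverslips lay submerged and were stained elsewhere, so any band stayed behind in the original plate and cannot enter your measurement.

I would proceed as follows:

1. Put each dry coverslip in a clean well and cover it with a fixed volume of 30% acetic acid for 15 minutes.
2. Mix the eluate and measure it at 590 nm, keeping within the instrument's linear range.
3. Subtract the value for coverslips incubated in sterile medium and stained alongside yours.
4. Express DMSO-treated attachment relative to untreated attachment for each strain and biological replicate.

Use the pair without plasmids to judge whether the response needs the reductase, and the plasmid-bearing set to judge restoration. Report the ratios with confidence intervals as attachment to submerged glass.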